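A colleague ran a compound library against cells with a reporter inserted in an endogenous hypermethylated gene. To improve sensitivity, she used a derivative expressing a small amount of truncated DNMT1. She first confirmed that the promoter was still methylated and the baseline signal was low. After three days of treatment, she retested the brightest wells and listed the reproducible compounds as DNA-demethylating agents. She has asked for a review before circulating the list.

A methylated, quiet promoter can already have lost part of its repression. Besides copying methylation, DNMT1 helps recruit histone-modifying repressors, and a scarce, truncated version probably does this badly. In such cells, blocking EZH2, EED or class I HDACs can be enough for roughly tenfold or greater induction with methylation unchanged. Parental and UHRF1-hypomorphic cells respond far less. Her baseline checks cannot exclude this primed state, and retesting confirms only that the signal rises.

The essential correction is to bisulfite-sequence the promoter after treatment with each hit and with vehicle. Only compounds that lower methylation should keep her label. For the others, she should test chromatin-mediated derepression by qPCR of several methylated genes and by promoter ChIP, looking for H3K27me3 loss or H3K27ac gain.

She should also titrate known DNMT1, EZH2 and class I HDAC inhibitors in the derivative and its parent, dividing each signal by that line's vehicle value. This calibration matters because the evidence for priming comes from a single allele in a single background.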